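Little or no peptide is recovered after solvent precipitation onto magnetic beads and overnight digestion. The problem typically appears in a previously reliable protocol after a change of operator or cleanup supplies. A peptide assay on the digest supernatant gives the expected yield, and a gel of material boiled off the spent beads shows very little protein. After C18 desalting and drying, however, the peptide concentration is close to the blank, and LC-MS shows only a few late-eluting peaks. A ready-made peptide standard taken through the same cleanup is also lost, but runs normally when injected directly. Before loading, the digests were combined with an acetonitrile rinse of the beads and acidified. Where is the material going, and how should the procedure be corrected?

The peptides are most likely passing straight through the C18 during loading, because the acetonitrile rinse leaves too much organic solvent in the sample. Even 5 to 10% loses hydrophilic peptides, and at higher levels only the most hydrophobic bind, which explains the few late peaks. The assay and gel show that digestion and release from the beads worked, and the lost standard places the fault in the cleanup.

Dry the combined digest and rinse in a vacuum concentrator and redissolve in 0.1 to 0.5% TFA, or dilute with aqueous TFA to below about 2 to 3% acetonitrile. An aqueous bead rinse avoids the problem altogether. Confirm that the pH is below 3. Wet the C18 with acetonitrile, equilibrate twice with 0.1% TFA, load slowly, wash with 0.1% TFA, and elute twice with 50 to 60% acetonitrile containing 0.1% formic acid.

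If the standard was loaded without any acetonitrile, the rinse cannot explain its loss, and the cleanup has a fault of its own. The likeliest are skipped wetting or a bed that dried before loading, leftover conditioning solvent, or swapped wash and elution solutions. Fresh, clearly labelled solutions and a wet, fully equilibrated bed address these. Also check that any new supplies are the right sorbent and capacity, since small pipette tips may hold only about 5 µg.

To distinguish these, desalt the standard once in 0.1% TFA and once in the usual loading mixture, keeping the flow-through, wash and eluate. Dry and redissolve each before analysis. Loss only from the usual mixture confirms the acetonitrile. If both fail, repeat with fresh solutions and a previously reliable C18 lot.

Any flow-through saved from the failed samples can be dried, acidified and desalted again. As a fallback, well-washed bead digests in a volatile buffer such as ammonium bicarbonate can be cleared of beads, dried, redissolved in 0.1% formic acid and injected without offline desalting.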